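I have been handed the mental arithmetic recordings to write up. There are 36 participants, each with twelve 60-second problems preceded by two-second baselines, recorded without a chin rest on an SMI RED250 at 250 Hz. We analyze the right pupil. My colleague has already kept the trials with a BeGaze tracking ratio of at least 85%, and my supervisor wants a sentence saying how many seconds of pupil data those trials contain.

I am tempted to write "at least 51 seconds," since that is 85% of 60. But SMI's ratio does not count blink-labeled time as lost, and its blink detection apparently has no maximum duration. If the right pupil vanished for twenty seconds and that became one blink, I could be missing a third of a trial with a nearly perfect rating. Raising the cutoff would guarantee nothing, so the ratio can only be my first screen.

I need to export raw timestamps, diameters and event labels for each eye, and judge the right eye by itself, because loss can differ between eyes.

The essential step comes before any interpolation or smoothing. I will count samples with a positive diameter and no blink label, divide by 250 for measured seconds, and divide those by 60 for coverage.

Next I will find each trial's longest blink. Real ones last a few hundred milliseconds, so rejecting trials with one over 5,000 ms still tolerates a quick eye rub. I must check coverage too, since short gaps add up.

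A bad baseline spoils the entire corrected trial, so each needs at least 200 valid samples out of 500 and no blink over 500 ms. I should warn my supervisor that these checks together could cost a substantial share of the trials.

Then I will remove 100 ms on either side of every blink, finish cleaning, and recount for usable seconds.

These thresholds are practical choices, and the error's typical size is not established, so I will adjust them against our own blink and coverage distributions. I will also plot coverage against the ratio and, where they disagree, view both pupil traces with blink labels overlaid. Long or one-eyed gaps would suggest tracking loss.

My sentence will give the median and minimum measured and usable seconds in retained trials, followed by the exclusions under each rule.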